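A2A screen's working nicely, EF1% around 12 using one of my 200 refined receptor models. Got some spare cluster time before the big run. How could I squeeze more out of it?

I'd spend it testing a small receptor ensemble, since different pockets recover different chemotypes.

1. Hold back a third of your actives by scaffold, because picking the best of 200 models inflates apparent enrichment.

2. Benchmark all 200 on the rest, or 20 to 30 cluster representatives if time is tight, with crystal structure 4EIY as an antagonist baseline. Cluster by ligand interaction fingerprint and keep singletons and flipped poses, since a pocket shaped around an odd pose sometimes screens best.

3. Combine three to five good models that find different actives, taking each compound's best score after normalising within each model.

4. Try an Asn253 hydrogen bond filter on the docked compounds and retaining conserved waters, one change at a time.

Bootstrap the held-out results, since EF1% can swing on a few compounds. If the gain is within noise, keep your current model and use the time to screen more compounds.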